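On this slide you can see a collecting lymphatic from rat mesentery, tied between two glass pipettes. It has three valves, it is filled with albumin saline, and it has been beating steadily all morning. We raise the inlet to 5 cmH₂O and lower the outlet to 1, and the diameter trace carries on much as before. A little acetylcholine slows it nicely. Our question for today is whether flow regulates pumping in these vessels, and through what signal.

You might conclude that they ignore flow. But healthy segments with three or four valves usually behave this way. Flow is ΔP divided by pipette plus vessel resistance, and wall shear is 32μQ/(πD³), with viscosity μ, flow Q and internal diameter D. A longer vessel gets less shear, probably too little to release much nitric oxide. That explanation is inferred, so try a short segment on your own rig.

In fact, shortening is your first remedy. Cut to two valves and most vessels respond, roughly halving their frequency. If you need the length, put 1 mM L-arginine in the albumin saline filling the tubing, pipettes and lumen. Then step through 3/3, 4/2 and 5/1 cmH₂O, two minutes each. Frequency and amplitude usually both fall, and you report that as an enhanced response.

Now, can you add L-NAME to that same vessel? Arginine competes with it, so surviving inhibition would not rule out nitric oxide. Take separate, unsupplemented two-valve segments, and test them before and after 100 µM L-NAME in the bath for 20–30 minutes.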